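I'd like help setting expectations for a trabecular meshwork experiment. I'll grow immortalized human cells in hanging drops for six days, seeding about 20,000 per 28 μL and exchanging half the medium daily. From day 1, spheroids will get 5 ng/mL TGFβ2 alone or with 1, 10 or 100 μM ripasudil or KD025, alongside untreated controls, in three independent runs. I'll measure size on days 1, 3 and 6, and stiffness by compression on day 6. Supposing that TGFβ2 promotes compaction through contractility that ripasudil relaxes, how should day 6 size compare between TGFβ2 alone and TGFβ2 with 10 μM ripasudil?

Spheroid size reflects the number of cells retained, their volume, the matrix they deposit and how tightly everything is packed. The roughly 20,000 seeded cells settle and aggregate before treatment begins, so the groups should start alike, and day 1 measurements will account for seeding differences. Loose cells may be removed during feeding, but this should be a small loss once the aggregate has formed.

The retained cells can divide, pack more closely or die. Interior death deserves consideration because a spheroid of this size, roughly 400 to 600 μm across, could develop a hypoxic core. However, the drop has a short path to air, the medium is refreshed daily, and both groups share these conditions. To explain the comparison, death would have to differ substantially between them: a 10% smaller diameter requires about 27% less volume, and dead material trapped in the core still occupies space. Neither 5 ng/mL TGFβ2 nor 10 μM ripasudil is expected to cause loss on that scale. Matrix deposition could add volume under TGFβ2, but contracting cells tend to condense that matrix, so it should affect stiffness more than size.

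The drug must also reach the cells. If half exchanges use medium at the nominal concentration, exposure climbs through 50%, 75% and 87.5% of the target, which can be avoided by making the first addition double strength. Even 5 μM is well above the concentration at which ripasudil inhibits ROCK, and a small soluble molecule should penetrate within hours. The lag would therefore barely affect the endpoint. Imaging before compression keeps handling from distorting the final size.

On day 6, spheroids given TGFβ2 plus 10 μM ripasudil should be larger than those given TGFβ2 alone, and probably softer. Their size should move towards the untreated value and could exceed it, because basal contractility is also relaxed. Both groups may still shrink from day 1, with the ripasudil group shrinking less.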